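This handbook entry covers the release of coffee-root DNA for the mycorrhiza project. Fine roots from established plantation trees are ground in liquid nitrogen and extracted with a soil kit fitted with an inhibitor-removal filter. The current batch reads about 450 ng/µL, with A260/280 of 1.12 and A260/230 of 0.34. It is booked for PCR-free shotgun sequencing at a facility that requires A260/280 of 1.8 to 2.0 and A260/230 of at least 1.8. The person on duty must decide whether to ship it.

Hold this batch. Poor ratios can wrongly condemn kit extracts intended for short endpoint PCR, where dilution weakens contaminants and a multicopy target needs little template. These tubes are going into PCR-free libraries, which need substantial amounts of clean DNA, so the usual purity criteria apply.

1. Record the batch as failing, because both ratios fall far below the facility's limits. A diagnostic PCR band would not change that decision.
2. Re-extract with a proteinase K and β-mercaptoethanol predigestion, because this improves the purity of root DNA. Allow 2 to 3 hours, and handle β-mercaptoethanol in a fume hood.
3. Measure both ratios again against an elution-buffer blank. A260/230 may still fall short, in which case clean the DNA further and remeasure.
4. Quantify with a double-stranded DNA dye, because any remaining root compounds can inflate an absorbance reading.
5. Check fragment size, because bead beating shears DNA and the library has its own length requirement.
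6. Ship only extracts that meet the specifications, since the others risk a failed library.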